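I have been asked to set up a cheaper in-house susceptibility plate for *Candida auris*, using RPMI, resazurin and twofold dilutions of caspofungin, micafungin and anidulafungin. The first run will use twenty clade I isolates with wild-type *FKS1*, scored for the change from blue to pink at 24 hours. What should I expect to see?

I am tempted to predict blue wells above a low MIC throughout. But I will be measuring what cells do to a chemical, and a population can keep working on a chemical while barely increasing. Any such assay risks understating inhibition.

On commercial YeastOne plates, wild-type *C. auris* sometimes turns all the caspofungin wells pink despite inhibited growth. My formulation differs, so I can only suspect that a few of these isolates will look highly resistant too.

I will borrow the YeastOne remedy and test it. In any fully pink caspofungin row, I will disregard color and find the lowest concentration that cuts growth by about 50% relative to the drug-free well. That should come out low, as should dye-free reference microdilution from the same suspension. I will read micafungin and anidulafungin by color, and include known mutants to see whether YeastOne's screen for *FKS1* mutations, an MIC above 0.25 mg/L, transfers to my plates.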